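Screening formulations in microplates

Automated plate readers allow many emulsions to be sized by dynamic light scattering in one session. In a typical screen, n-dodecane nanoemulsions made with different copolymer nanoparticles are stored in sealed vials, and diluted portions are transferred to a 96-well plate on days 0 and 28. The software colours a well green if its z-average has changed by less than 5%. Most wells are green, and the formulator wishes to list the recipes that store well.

A green well identifies only a candidate. Like a cuvette instrument, the reader measures all droplet sizes at once, so a ripening emulsion may broaden considerably and still pass. Export the polydispersities and flag every clear increase. Then confirm the remaining candidates by analytical centrifugation, which sorts droplets before detection, running replicates when freshly made and at weekly intervals. Superimpose the volume-weighted cumulative curves, examining their spread first. List a recipe as unchanged only if its width and mean stay within replicate scatter and no coarse tail or second population emerges.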